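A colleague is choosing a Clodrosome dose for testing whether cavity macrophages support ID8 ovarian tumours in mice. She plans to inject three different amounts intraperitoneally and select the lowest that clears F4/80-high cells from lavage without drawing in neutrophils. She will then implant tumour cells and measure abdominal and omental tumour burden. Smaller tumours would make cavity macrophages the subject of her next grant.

A dose picked from lavage could credit cavity cells with tumour support supplied elsewhere. With Liposoma's product, 0.0625 mg meets her criteria yet eliminates most Kupffer cells, and the omental TIM4-positive fraction later falls, plausibly through killing and replacement. Clodrosome needs its own check. For each dose and PBS, she should count total and TIM4-positive macrophages in liver, omentum and lavage from three or four mice at 24 hours. She should repeat this after refilling, including TIM4-negative Kupffer cells. I recommend that expanded titration, with independent confirmation required before the grant singles out cavity macrophages.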